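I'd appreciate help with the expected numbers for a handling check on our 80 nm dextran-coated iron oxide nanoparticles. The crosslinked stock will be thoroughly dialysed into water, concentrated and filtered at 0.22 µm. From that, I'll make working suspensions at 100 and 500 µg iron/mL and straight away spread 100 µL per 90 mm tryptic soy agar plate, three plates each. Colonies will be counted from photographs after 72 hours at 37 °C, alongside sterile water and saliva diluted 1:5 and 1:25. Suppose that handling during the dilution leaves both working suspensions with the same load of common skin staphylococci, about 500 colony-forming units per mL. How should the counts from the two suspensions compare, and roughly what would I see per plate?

Let's start with what lands on each plate. We spread 0.1 mL at 500 colony-forming units per mL, so either suspension delivers about 50 units, along with 10 or 50 µg of iron.

Could the higher particle dose suppress growth? It would have to kill or arrest a sizeable share of the cells to show up. But the iron is held in oxide cores under crosslinked dextran, dialysis removes soluble leftovers, and we plate immediately onto rich medium. Even if all the iron dissolved into roughly 20 mL of agar, we would add only 2.5 µg/mL at most, which staphylococci tolerate easily. Filtration comes before the contamination, so it removes none of these cells.

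Could the particles hide colonies in the photographs? We have at most 50 µg over about 60 square centimetres, under 1 µg per square centimetre. That gives a faint tint at most, against opaque colonies a few millimetres across by 72 hours.

So we expect matching counts, about 50 white to cream or yellowish colonies per plate, or 150 per set of three. Sampling scatter is about seven per plate, making roughly 35 to 65 ordinary. The water plates should be blank, and both saliva dilutions will probably be too crowded to count.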